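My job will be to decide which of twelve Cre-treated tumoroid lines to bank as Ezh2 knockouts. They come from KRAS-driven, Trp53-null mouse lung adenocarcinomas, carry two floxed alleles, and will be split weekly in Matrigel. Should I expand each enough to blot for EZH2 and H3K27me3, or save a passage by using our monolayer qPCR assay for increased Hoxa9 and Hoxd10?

The qPCR is tempting, but it tests a downstream consequence, and that consequence was established in cells living another way. Removing a silencing enzyme needn't clear its mark from every gene. Those that keep it can stay off, which is probably why a dependable response in one culture system can vanish in another. An assay built on that response then calls a successful perturbation a failure.

That is what I'd be setting up. In this model, Ezh2 deletion raises Hox expression in monolayers, but the clusters remain unexpressed in tumoroids and tumors. True knockouts would look just like undeleted lines, and I could throw away all twelve.

Which genes respond depends on the culture system. Null tumoroids lose most H3K27me3 peaks but keep a set at promoters, including those of Hox, Sox and Nkx genes. Slower division might let EZH1 maintain these, though that's unproven.

I'll spend the extra passage and run the blots, with matched undeleted tumoroids alongside and total H3 as the histone loading control. A line gets banked if EZH2 is absent and global H3K27me3 is strongly reduced, and I won't demand that the mark disappear entirely. For supporting RNA evidence I'll look at Foxp2, a lung-lineage gene that loses the mark and rises. Under expected results, I'm writing that Hox genes will be silent in both genotypes.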